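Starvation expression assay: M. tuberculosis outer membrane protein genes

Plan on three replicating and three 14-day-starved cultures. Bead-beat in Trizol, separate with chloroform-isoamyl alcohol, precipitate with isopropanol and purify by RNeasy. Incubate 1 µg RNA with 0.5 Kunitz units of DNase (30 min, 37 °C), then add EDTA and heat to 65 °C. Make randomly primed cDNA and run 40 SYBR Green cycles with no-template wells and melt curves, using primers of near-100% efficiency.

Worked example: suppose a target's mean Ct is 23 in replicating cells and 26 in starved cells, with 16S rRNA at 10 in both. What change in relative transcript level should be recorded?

If this result were wrong despite clean controls, genomic DNA would be the first suspect. No-template wells contain no sample, and genomic DNA gives the same amplicon and melt peak as cDNA. Only a reaction without reverse transcriptase would reveal it directly.

Its likely size can be estimated. With roughly a few thousand ribosomes per genome, completely unremoved DNA would appear about 11 cycles after 16S, near Ct 21. Supplying half the starved signal requires Ct 27, so around 1–2% of the original DNA would have to survive. Here it must pass through Trizol phase separation, an RNeasy column and a 30-minute DNase digestion at a reasonable dose. Together these should leave roughly 0.1% or less, corresponding to Ct 31 or later and a few per cent of the starved signal at most. A similar background in both groups would also compress the difference, so it would not create the decrease. Wells without reverse transcriptase, coming up at least five cycles later than the samples, would confirm this.

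The other blind spot is the reference. Starved cells can contain fewer ribosomes, and loading equal amounts of total RNA makes similar 16S values almost automatic. This limits statements about copies per cell, but it does not invalidate a result expressed relative to 16S. Any fall in ribosome content would make the per-cell decrease larger.

The ordinary calculation therefore stands. The ΔCt is 23 − 10 = 13 for replicating cells and 26 − 10 = 16 for starved cells, giving a ΔΔCt of 3. At near-100% efficiency, the starved transcript level should be recorded as 0.125 of the replicating level, normalised to 16S rRNA. This is an eightfold decrease, or a log2 fold change of −3.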